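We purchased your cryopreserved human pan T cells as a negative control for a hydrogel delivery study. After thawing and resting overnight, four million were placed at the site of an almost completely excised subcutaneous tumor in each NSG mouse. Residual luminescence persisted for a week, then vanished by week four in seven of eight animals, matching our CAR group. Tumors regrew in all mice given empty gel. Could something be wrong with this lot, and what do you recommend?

A faulty lot is unlikely. Unexpanded donor T cells placed on a tiny subcutaneous remnant can clear it without a CAR, leaving little room to show CAR benefit at week four. The mechanism isn't settled, but four million cells is a large local dose against minimal residual disease, and pan T cells retain native receptors that can recognize mismatched HLA. Compare your groups' first-week images, since CAR killing can start within days, before controls regress.

Reactivity against mouse MHC may contribute, so check for weight loss, fur loss and rising human CD3 counts in blood. Regrowth with empty gel argues against surgery or the gel alone being responsible.

To test for alloreactivity, coculture the lot with your tumor line for five to seven days, with and without HLA class I blockade, and measure proliferation, interferon gamma and killing. Include T cells alone and a second donor. A response reduced by blockade supports alloreactivity. Either way, a replacement lot could well do the same.

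For the next study, we recommend making tumor burden over roughly days 2 to 8 the primary endpoint, imaging after surgery and every two days. Make control and CAR cells from the same donor, with identical activation and about five days of expansion, which may reduce background clearance. Pilot roughly 0.25, 1 and 4 million cells to choose the dose and window, since the gel may shift the timing. Keep remnants small and uniform, as larger ones can defeat CAR cells too. If the groups still overlap, try knocking out TRAC in both products or B2M in the tumor.

Screen donors before reserving enough vials for the study, and send us the lot number if viability or purity differed from the certificate of analysis.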